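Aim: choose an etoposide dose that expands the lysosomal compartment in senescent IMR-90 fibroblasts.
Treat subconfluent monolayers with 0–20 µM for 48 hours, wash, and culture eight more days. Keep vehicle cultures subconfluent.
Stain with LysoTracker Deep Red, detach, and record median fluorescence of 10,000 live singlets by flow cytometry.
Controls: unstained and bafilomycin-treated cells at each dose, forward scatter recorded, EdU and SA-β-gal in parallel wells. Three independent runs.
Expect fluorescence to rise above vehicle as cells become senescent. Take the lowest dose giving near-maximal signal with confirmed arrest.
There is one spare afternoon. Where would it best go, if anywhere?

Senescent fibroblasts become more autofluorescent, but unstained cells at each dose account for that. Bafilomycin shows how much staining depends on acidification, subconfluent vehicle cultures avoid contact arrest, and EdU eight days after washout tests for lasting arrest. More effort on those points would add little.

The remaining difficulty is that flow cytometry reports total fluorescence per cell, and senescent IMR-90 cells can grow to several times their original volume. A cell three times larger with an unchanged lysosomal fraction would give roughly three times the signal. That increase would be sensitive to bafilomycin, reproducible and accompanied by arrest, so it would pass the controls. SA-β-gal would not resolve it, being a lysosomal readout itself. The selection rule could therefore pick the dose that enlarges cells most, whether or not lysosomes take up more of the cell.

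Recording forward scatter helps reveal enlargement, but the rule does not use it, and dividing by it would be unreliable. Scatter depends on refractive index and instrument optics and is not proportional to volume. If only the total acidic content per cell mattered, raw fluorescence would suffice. Does the aim ask for anything more than that? It asks for a dose that expands the lysosomal compartment, and a cell holding three times as much lysosomal material has an expanded compartment even if the rest of it has grown too. Enlargement is part of the senescent phenotype, and no claim about lysosomes per unit volume is being made. Content per cell is therefore the right quantity, with forward scatter as rough context.

Higher doses will also leave fewer cells, through arrest and some death. That would pull down a signal summed over a well, but the readout here is the median of 10,000 live singlets, which does not depend on how many others were lost. At low doses, cells that escape arrest could overgrow the rest and lower the median, but EdU would expose them and those doses would rightly be rejected. The expected rise is reasonable, and the design can measure it.

Keep the afternoon free and run the protocol as written, taking the lowest dose that gives near-maximal signal with confirmed arrest across the three runs.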